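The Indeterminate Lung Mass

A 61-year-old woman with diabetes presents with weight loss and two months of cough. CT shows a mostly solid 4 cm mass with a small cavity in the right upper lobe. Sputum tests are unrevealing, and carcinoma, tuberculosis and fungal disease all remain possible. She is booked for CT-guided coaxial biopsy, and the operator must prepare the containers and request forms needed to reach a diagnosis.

Most operators would send the cores to pathology and all the aspirate to microbiology. This leaves the cancer diagnosis resting on cores, which can fail or sample only benign tissue. A cell block made from part of the aspirate is less sensitive alone, but it catches different tumors and may roughly halve the misses.

1. Agree on minimum volumes with both laboratories beforehand, as no best split is known.
2. Fix two or three cores in 10% formalin. Request organism stains, which can reveal infections that fail to grow.
3. Compare the tip position with the initial images. Hemorrhage can enlarge the apparent lesion, and blood and necrosis obscure tumor cells.
4. With the gun removed, attach a 10 mL syringe directly to the introducer and aspirate before withdrawal. Try this even after failed coring if the patient is stable.
5. Keep the microbiology portions sterile and unfixed. Inoculate a mycobacterial/fungal bottle if the laboratory accepts this, reserve a portion for tuberculosis PCR, and add an anaerobic bottle if bacteria are suspected.
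6. **Place the remainder in formalin for a paraffin cell block, even when the cores look adequate.** The block can also supply immunohistochemistry.
7. Treat malignancy in either specimen as positive. Pursue a suspicious mass despite benign pathology or a positive culture, since cancer and infection occasionally coexist. Expect roughly a third of infections to escape all these tests.

Monitor for pneumothorax, which is common but seldom needs drainage, and for hemoptysis. Any extra risk from aspiration is unmeasured.

The evidence is limited and retrospective, and gains may differ for ground-glass lesions or without on-site cytology. Extra cores or culture of a fresh core remain reasonable. To check locally, record each specimen separately and confirm diagnoses by surgery, repeat biopsy, microbiology or about two years of follow-up. Divide cancers found only by the block by all confirmed cancers, counting inadequate specimens as misses.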